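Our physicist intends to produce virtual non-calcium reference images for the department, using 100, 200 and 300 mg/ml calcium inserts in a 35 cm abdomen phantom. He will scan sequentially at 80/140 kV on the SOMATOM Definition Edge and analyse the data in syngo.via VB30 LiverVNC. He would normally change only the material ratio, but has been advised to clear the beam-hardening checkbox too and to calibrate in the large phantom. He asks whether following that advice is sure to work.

Yes. The advice is established for exactly this scanner, software version, phantom size and concentration range.

His normal routine would leave calcium in the reference images and understate its concentration by around a fifth. The checkbox controls a correction that starts from a head-sized ratio and adds an allowance for size suited to iodine. Calcium needs a smaller allowance, so the software overshoots.

He needs both parts of the advice. If he calibrates in the large phantom but leaves the box ticked, size is counted twice. If he clears it but uses the head ratio of 1.52, the strongest insert will be wrong by about 60 HU.

He should make a separate calibration scan in the 35 cm phantom and fit the slope of 80 kV HU against 140 kV HU across the inserts, expecting about 1.57. Any later split-filter set needs its own slope, since that one falls with size, to about 1.14. For this set, he should clear the box, enter his measured slope and proceed.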